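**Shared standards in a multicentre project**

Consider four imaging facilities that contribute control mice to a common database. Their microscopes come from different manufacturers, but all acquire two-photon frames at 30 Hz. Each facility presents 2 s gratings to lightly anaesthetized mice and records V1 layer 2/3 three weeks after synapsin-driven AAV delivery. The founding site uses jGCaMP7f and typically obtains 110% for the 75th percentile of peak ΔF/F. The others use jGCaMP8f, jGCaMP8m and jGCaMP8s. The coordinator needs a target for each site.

The peak recorded during a grating depends on how fluorescence accumulates over many spikes and on when it is sampled. A rapidly decaying indicator probably accumulates less, and its peaks can pass unseen between frames 33 ms apart. Thus all three jGCaMP8 variants exceed jGCaMP7f for single spikes, yet only jGCaMP8s exceeds it on this score. A common target would make a competent jGCaMP8f site appear to be failing.

Calculate each target as the existing benchmark multiplied by the indicator's ratio to jGCaMP7f.

| Indicator | Approximate ratio | Provisional target |
|---|---|---|
| jGCaMP8f | 0.4 | 45% |
| jGCaMP8m | 0.85 | 95% |
| jGCaMP8s | 1.9 | 210% |

All sites should subtract 0.7 times the neuropil, use the 0.7 s before the stimulus as baseline, and take peaks at each cell's preferred stimulus, with five trials and common inclusion rules.

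These ratios rest on limited data, so each site should confirm its target and derive normal limits from per-animal scores of its healthy controls. A site that changes frame rate or stimulus, or moves to awake recording, must measure the ratio afresh.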